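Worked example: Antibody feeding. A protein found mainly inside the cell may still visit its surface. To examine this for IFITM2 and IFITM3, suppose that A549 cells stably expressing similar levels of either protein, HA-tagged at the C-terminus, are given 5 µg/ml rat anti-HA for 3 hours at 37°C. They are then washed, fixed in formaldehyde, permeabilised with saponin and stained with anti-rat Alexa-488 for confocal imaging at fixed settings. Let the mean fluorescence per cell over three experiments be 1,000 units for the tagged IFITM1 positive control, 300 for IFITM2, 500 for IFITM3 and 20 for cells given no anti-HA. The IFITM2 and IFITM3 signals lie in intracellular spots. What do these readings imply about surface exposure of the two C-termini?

The fluorescence reports rat antibody retained by cells after three hours. Because that antibody was supplied before permeabilisation, it could not reach cytosolic tags. The 20-unit control measures autofluorescence and secondary antibody background, leaving net signals of 980, 280 and 480 units.

If neither C-terminus ever reached the surface, cells would still swallow some antibody with the medium, and this could produce spots. The control lacking anti-HA cannot measure that uptake, so its size matters. At 5 µg/ml, IgG is about 33 nM. A rough uptake of 0.1 picolitre per cell would deliver about 2,000 molecules, some of which would be returned or degraded. A well-expressed surface tag can plausibly capture a hundred thousand or more. Fluid uptake would therefore be expected to give a few percent of the positive control, whereas explaining these readings requires about 29% and 49%. A549 cells are not professional phagocytes, so substantial Fc receptor capture is also unlikely.

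Swallowed antibody might instead bind tags facing the endosomal lumen without those tags visiting the surface. This would improve retention, but the amount would still be limited by the small volume swallowed. Feeding untransfected cells the same antibody, or using a matched irrelevant IgG, would measure the nonspecific contribution directly.

The readings are best explained by at least some tagged IFITM2 and IFITM3 reaching the surface with their C-termini outside, binding antibody and being internalised. Since the signal accumulates through delivery, uptake and degradation, it gives neither the fraction exposed at any moment nor proof that IFITM3 is more exposed than IFITM2.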